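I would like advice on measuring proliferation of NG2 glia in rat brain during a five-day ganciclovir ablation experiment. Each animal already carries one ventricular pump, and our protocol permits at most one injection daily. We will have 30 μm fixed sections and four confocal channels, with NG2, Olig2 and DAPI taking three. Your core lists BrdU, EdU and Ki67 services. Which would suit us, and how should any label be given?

I would use EdU, injected intraperitoneally and detected in your fourth channel with a far-red azide. Its click reaction penetrates 30 μm sections well and avoids the acid treatment for BrdU, which can damage NG2 staining.

Include a group collected within the first day. Survivors dividing to replace lost neighbours become vulnerable too, so high-dose infusion can leave almost no NG2 glia to score near the ventricle by day two. This speed doesn't hold everywhere, so pilot your dose with counts on days one and two.

1. Give 50 mg/kg in sterile saline two hours before perfusion to measure proliferation at that time point. If you want cumulative labelling instead, give 25 to 50 mg/kg once daily, remembering that this misses some divisions and that labelled cells may subsequently be killed.
2. Keep post-fixation short, about two to four hours, because NG2 is sensitive to overfixation.
3. Permeabilise, run the click reaction for 30 minutes, then immunostain. Pilot this on spare sections.
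4. Report both the labelled fraction and the density of NG2 and Olig2 double-positive cells, alongside controls.

Ki67 is the better choice if the daily injection is needed for analgesia, and is worth running on adjacent sections anyway. BrdU in drinking water, typically 0.8 to 1 mg/ml, suits continuous labelling without injections, though intake varies after surgery. I would keep label out of the pump, so that it doesn't depend on cannula placement.

Cells in S phase are the ones ganciclovir kills, so labelling does not prove successful division. A group collected several days after infusion ends would show true repopulation.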